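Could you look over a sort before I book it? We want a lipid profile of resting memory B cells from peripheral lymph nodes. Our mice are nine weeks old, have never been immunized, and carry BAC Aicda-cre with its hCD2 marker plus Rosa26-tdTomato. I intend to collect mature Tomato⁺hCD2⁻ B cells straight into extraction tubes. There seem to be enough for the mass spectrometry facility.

Most of that extract could come from naive cells. Developing B cells express enough Aicda to turn Tomato on permanently, and a maturity gate keeps their descendants.

First stain each donor's spleen too. Divide the labeled fraction of transitional T2 cells by that of mature non-germinal-center cells. Assuming steady labeling and equal survival, this approximates development's share. Labs report mixed results, so check your colony.

Then require independent evidence of memory in the nodes: collect labeled CD38⁺GL7⁻hCD2⁻ cells that are IgM⁻IgD⁻, preferably IgG⁺. Accept losing unswitched memory, and pool donors for yield.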